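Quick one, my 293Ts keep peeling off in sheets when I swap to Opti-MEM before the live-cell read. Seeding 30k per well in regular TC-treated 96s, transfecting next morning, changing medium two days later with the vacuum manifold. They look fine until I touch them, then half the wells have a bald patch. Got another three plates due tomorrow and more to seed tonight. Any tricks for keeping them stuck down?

Stop using the vacuum manifold. 293Ts barely grip plain TC plastic, and three days after seeding 30k they're probably confluent enough to lift as a sheet.

1. For tomorrow's plates, skip the full swap. Using a multichannel on the wall, slowly remove about half the medium and replace it with warm Opti-MEM, repeating once if needed. Never uncover the cells, and treat all three plates alike.
2. If your assay tolerates it, just add substrate to the existing medium. Serum and phenol red can raise background or dim the signal, so try spare positive and negative wells first.
3. For tonight's plates, coat with 50 µL per well of poly-D-lysine at 50 to 100 µg/mL for 30 to 60 minutes. Rinse two or three times with sterile water, since free polymer is toxic, and dry in the hood. Poly-L-lysine also works.
4. Seed 15 to 20k per well so they're less crowded at the read, or keep 30k and read 24 hours after transfection if expression allows.

The easiest lasting fix is to seed in phenol red-free Opti-MEM with about 4% FBS, so there's nothing to change before reading. That also works tonight if you can't find polylysine. Check tomorrow's wells under the microscope before the read and mark bald ones for exclusion, as they'll look like real negatives.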